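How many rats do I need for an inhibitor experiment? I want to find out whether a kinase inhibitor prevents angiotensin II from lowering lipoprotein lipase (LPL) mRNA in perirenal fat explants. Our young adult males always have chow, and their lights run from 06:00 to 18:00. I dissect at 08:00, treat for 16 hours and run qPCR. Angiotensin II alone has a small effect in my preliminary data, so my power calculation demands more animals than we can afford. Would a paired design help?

Your 08:00 dissection falls just two hours after lights-on, and I would change that before calculating anything. Perirenal fat responds when taken about 6 or 12 hours into the light phase, but shows no detectable suppression when taken at lights-on or mid-dark. Your hour is untested and close to an unresponsive one, so the inhibitor may have little to block.

Chow alone cannot fix this. The likely relay, phospholipase C β4, becomes abundant hours after the night's feeding. Start euthanasia at 12:00, and leave food available until then, since overnight fasting also removes the response.

Evidence for this window is limited, so first compare 06:00 and 12:00 collections, splitting each rat's fat between vehicle and 1 µM angiotensin II. Calculate ΔCt as LPL Ct minus reference Ct, subtract vehicle from treated ΔCt, and compare these differences between times.

Pairing does help. Give each rat's tissue vehicle, hormone, inhibitor and both together. Use the noon effect and its variability as starting estimates for the power calculation, allowing more rats to detect partial blockade.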